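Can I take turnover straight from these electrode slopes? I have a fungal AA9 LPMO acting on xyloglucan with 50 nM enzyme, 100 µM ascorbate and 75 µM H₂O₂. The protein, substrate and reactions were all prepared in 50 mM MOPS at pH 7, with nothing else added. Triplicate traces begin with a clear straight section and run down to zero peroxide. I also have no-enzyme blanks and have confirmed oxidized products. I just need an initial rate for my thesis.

Yes, you can. Fit the straight opening section of each trace, subtract the blank slope, and divide by the enzyme concentration. With the slope in µM per second, use v = corrected rate of peroxide consumption / 0.05 µM to get turnover per second. Report the mean and standard deviation of your three runs.

The buffer deserves extra attention when an LPMO is assayed in phosphate. For some of these enzymes, it makes copper reduction roughly ten times slower and brings on early inactivation during peroxide-driven turnover. Final yields can then be poor despite a normal starting rate, and it takes a comparison with another buffer to see why.

Your protein, substrate and reactions are all in MOPS, which is the reference you would use for that comparison anyway. There is no phosphate to cause the problem, so a phosphate titration or a buffer panel would add nothing to your answer. Call the result an initial rate of peroxide consumption, and give the buffer, pH, temperature and reagent concentrations alongside it.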